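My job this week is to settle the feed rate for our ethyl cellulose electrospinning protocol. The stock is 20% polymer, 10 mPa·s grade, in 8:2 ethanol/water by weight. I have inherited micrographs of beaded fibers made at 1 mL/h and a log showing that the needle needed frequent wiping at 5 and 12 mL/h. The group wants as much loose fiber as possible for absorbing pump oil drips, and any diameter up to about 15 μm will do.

The log stops too early to show the upper limit. This formulation gets worse as flow rises and can then recover at 100–150 mL/h with the same plain needle. Falling back to 1 mL/h could cost me a factor of about a hundred in output. Slow feeding lets the tip dry and plug. Rapid feeding probably clears it in time, and ethanol loss may precipitate the jet before it is fully dry, although that explanation is tentative.

First, I will set up in the fume hood, because a lot of ethanol will evaporate. I will point a 22 G needle down at a grounded collector 20 cm away and use 15 kV, near 25 °C and 40% humidity. I must check that the pump handles the back pressure, which may stall it beyond 150 mL/h.

Next, I will run 1, 10, 30, 60, 100, and 150 mL/h, finishing the series however bad the middle looks. Jetting may still stop and start at 30 and 60. At the top two settings, I expect the cone to disappear into the needle while a steady jet emerges, so that is no reason to switch off.

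At each rate I will collect for ten minutes, vacuum-dry, and weigh. Yield equals dry mass divided by the product of feed rate, time, and polymer mass per solution volume, using g, mL/h, hours, and g/mL. I should allow for losing about a fifth to the walls at the top rate.

Then I will check beads and diameters by electron microscopy, cutting some fibers frozen in liquid nitrogen to see inside. The fast fibers should be porous, bead-free, roughly 6 μm wide, and more uniform than the inherited ones.

Finally, I will adopt the highest rate that repeatedly gives a steady jet and separate, unbeaded fibers. The mats will be weaker, which loose sorbent can tolerate. This window rests on one formulation and apparatus, so my own repeats will decide.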